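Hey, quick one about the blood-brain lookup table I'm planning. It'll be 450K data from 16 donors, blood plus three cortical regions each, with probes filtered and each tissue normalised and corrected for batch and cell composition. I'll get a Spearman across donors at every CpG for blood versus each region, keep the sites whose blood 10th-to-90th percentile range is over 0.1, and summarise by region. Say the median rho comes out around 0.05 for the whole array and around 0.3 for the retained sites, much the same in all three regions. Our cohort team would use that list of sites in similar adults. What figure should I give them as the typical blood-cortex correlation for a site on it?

Give them about 0.3, described as the median blood-cortex Spearman correlation for the retained sites. The 0.05 mostly reflects CpGs that barely vary between people, where noise dominates the ranks. Choosing and assessing sites in the same 16 donors would inflate the figure if you had picked them for high rho, but your filter uses only blood variability and never sees the cortex values, so it doesn't select for lucky agreement. The median should therefore carry over reasonably to similar adults with similarly processed data. Tell them it describes the list as a whole, since any single site's rho has a standard error of roughly 0.25 with 16 donors.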